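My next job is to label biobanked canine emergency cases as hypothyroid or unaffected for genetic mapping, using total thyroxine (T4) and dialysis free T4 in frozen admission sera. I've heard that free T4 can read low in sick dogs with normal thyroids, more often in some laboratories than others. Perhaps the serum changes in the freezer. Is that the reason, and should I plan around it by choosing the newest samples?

The false lows are real in sick dogs with low total T4. Storage is only a candidate explanation, as are kit differences, so I can't count on newer sera to keep unaffected dogs out of my case group.

I need results from after recovery, such as a recheck two to four weeks after discharge. Given the spread between laboratories, I'll also request our false low rate specifically for sick dogs with low total T4, since a pooled rate would understate it. I'll map confirmed cases and code dogs with only a low admission result as unknown.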